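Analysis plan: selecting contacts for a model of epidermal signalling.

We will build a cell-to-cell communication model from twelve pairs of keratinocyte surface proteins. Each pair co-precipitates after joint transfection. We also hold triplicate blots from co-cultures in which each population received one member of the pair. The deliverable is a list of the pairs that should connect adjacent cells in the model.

Before excluding any pair, retest it by mixing cells carrying bait plus V5-tagged partner with cells carrying HA-tagged partner. A bait may need partner in its own membrane to engage a neighbour, so the existing triplicates could be consistently false negatives.

We will precipitate bait and score HA divided by recovered bait, since V5 cannot establish association between cells. Pairs qualify when this ratio exceeds empty-vector-neighbour and combined-lysate controls, with a clean no-bait lane. Because this dependence has unknown frequency, every negative pair remains unresolved until retested.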